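A signal shared by several materials overstates whichever one it is assigned to, most severely when that material contributes little. Chemical labelling of virus-like particles illustrates this. Cellular vesicles purify alongside them and, though outnumbered, can carry nearly all the dye, probably because their surface proteins differ. The average then suggests good labelling while most of the intended particles remain dim.

**Worked case**

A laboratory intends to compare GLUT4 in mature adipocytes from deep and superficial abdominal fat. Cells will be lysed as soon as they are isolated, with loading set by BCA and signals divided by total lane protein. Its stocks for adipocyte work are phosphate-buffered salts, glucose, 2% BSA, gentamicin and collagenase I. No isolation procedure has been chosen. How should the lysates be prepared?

The comparison rests on a shared signal to which the intended material, being mostly lipid, contributes weakly. A small impurity can therefore dominate. Albumin stands where the vesicles stood: 5 µL of the stock contains 100 µg of protein, enough for ten ordinary lanes. Carryover would understate GLUT4, and unequal carryover could create a difference between the layers.

Vesicles are made by the culture itself, but BSA can be withheld, and for immediate lysis it should be withheld even during digestion. Once added, it survives three extra washes, reducing target signal relative to total protein and giving a false band near GLUT4. Digest minced fat in albumin-free salts with 5 mM glucose and 0.05% collagenase I for 45–60 minutes at 37°C. Filter, wash three times, and lyse with half a volume of 1% SDS containing protease inhibitors. No yield penalty is apparent, but experience is limited, so confirm this on a divided specimen.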